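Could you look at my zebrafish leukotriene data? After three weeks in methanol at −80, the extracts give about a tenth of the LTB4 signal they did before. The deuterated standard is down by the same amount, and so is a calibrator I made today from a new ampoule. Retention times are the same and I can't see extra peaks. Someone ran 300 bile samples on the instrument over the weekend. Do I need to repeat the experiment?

Probably not. A calibrator made today is down just as much as your extracts, so storage doesn't explain the loss. The instrument has most likely lost sensitivity after the bile run. Because LTB4 and its deuterated standard fell together, their ratio should still give valid concentrations wherever the peaks remain large enough to measure.

Keep the extracts at −80 °C and troubleshoot with the calibrator. The quickest test is to infuse it directly and compare with an earlier infusion, or run the standard negative mode performance check. The causes to consider, in order, are these:

1. The source is dirty, in which case infusion will be weak too. Clean the spray needle and the cone, curtain plate or transfer tube according to the manual, then check the spray and tune. If that fails, the ion optics may need an engineer.

2. Bile salts and phospholipids are bleeding from the LC and suppressing ionization. Direct infusion will look normal, but the signal will drop when you tee it into the column flow. A full scan blank showing m/z 514 or 464, from taurocholate or glycocholate, supports this. Replace the guard and mobile phases, and flush the column to waste with isopropanol/acetonitrile, or fit a clean one.

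3. Something was changed or partly blocked over the weekend. Check the probe position, tune file, solvent bottles and injection volume before dismantling anything, since that takes only five minutes. If infusion is normal even with column flow, check that the autosampler is delivering the full volume.

Once the calibrator is back near its old response, run a blank, a fresh curve and two or three extracts you measured before. If the concentrations agree within about 15 to 20%, run the rest, including any that were weak or undetectable today. If the repair drags on, take the extracts to another instrument. It is worth making a calibrator injection the first step of every session, so you catch this before using up samples.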